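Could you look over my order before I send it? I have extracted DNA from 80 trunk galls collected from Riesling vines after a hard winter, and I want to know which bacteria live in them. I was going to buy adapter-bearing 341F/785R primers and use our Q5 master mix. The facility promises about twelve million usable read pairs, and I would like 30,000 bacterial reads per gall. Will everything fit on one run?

Order a reverse primer whose final 3′ base mismatches grapevine chloroplast, with a phosphorothioate bond between its last two bases. Standard primers amplify both host organelles and would leave you few bacterial reads. One terminal mismatch can nearly eliminate chloroplast without blockers, but expect Q5 to trim off an unprotected mismatch and amplify chloroplast again. The bond blocks that editing. If you cannot get it, use non-proofreading Taq from the outset.

The editing evidence comes from other primers and templates, and labs' results are mixed, with one unexplained exception in galls. Protect the primer anyway and test it.

1. Align both primers to the grapevine chloroplast and mitochondrial small-subunit genes. Place the reverse primer's end on a base that bacteria share and chloroplast lacks. Any organelle without a terminal mismatch should keep amplifying.

2. Check database coverage, permitting no mismatches in the last five bases. Expect to lose nearly all Cyanobacteria and some Chloroflexi, Planctomycetes and Synergistetes. If those matter, choose another approach.

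3. Run a single PCR with adapter-bearing primers. Start from 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute, then gel-purify. These are NEBNext conditions, so adjust them for your mix.

4. Sequence a few representative extracts with both standard and modified primers. Tally chloroplast, mitochondrial and bacterial reads, verifying organelles against grapevine references. If chloroplast persists, recheck the mismatch, bond and enzyme. Only once it almost disappears should you provisionally expect 30–90% bacteria, with mitochondria supplying most of the rest.

5. Calculate capacity as N = R × f / (D × s), using usable pairs R, lowest pilot bacterial fraction f, desired depth D and pooling margin s. With f = 0.3 and s = 1.5, your run holds exactly 80 galls.

Sparsely colonised galls could fall below that fraction, so book after the pilot, and consider a mitochondrial blocker if depth is short.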